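Dear colleague,

A toad placed in an arena, half of it sprayed with pesticide, may sit motionless for an hour. Stop watching then, and toads can seem indifferent to a product that they clearly avoid over a day. A response that takes time has been recorded as no response. Keep that in mind as we turn to your project.

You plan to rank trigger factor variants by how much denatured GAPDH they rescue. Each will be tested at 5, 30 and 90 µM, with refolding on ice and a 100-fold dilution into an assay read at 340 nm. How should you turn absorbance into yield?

Your samples may need different times to show what they can do. Whenever that is so, a window suited to the quickest makes the slowest look incapable.

Your motionless toads are GAPDH subunits, which can be nearly folded on the chaperone but stay inactive until they assemble. Rebinding in the cuvette delays assembly, so you could discard a good variant for holding on longer.

Initial rates miss more of the yield as chaperone concentration rises, and the lag can exceed ten minutes. Pilot each variant at 90 µM, reading every 10–15 seconds for 30–60 minutes, or longer if the slope is still rising. Although toad positions can be averaged over the whole recording, averaging here would include the lag. Fit each trace's steepest sustained linear segment, and divide by the slope for equal native enzyme, subtracting the blank from both.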